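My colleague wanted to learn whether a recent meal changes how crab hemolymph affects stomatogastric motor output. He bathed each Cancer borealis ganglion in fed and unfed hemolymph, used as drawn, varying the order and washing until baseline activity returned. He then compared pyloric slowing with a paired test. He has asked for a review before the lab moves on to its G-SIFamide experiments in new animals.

Keep the paired analysis. Reusing a ganglion becomes a problem after G-SIFamide is applied at 1 μM in hemolymph or 10 μM in saline. Gastric mill activation then stays depressed for hours despite a normal pyloric response, so conditions must be compared between ganglia. Here, no peptide was added, and his recovery check tracked the same pyloric activity that he measured. Varied order and a return to baseline are suitable safeguards. He should calculate the fed-minus-unfed difference in slowing for each ganglion and report its mean and confidence interval.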